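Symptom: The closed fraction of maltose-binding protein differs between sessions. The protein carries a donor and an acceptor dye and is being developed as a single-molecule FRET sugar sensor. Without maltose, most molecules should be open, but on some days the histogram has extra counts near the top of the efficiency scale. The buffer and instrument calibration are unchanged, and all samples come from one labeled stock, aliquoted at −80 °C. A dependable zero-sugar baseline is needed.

Test whether freezing is responsible before attributing the counts to spontaneous closure. Labeled EF-Tu can unpredictably develop a population at E = 0.9–1 after thawing, even when flash-frozen in 25% glycerol. That observation concerns one protein and dye pair, so it is only a possibility for your sensor.

Label a new batch, keep a working portion dark on ice, and promptly record replicates without maltose and with saturating maltose. Freeze the remainder, then measure several thawed tubes separately without sugar, where spurious high FRET is easiest to see. A single normal tube cannot clear the others.

Select doubly labeled molecules and compare the fractions above 0.9. If thawed tubes exceed the fresh value by more than fresh replicates vary, calibrate with never-frozen protein and check each backup before use. Confirm that maltose still causes closure. Avoid simply removing the top bins, which may contain real closed molecules. Averaging sessions also fails, because an artifactual fraction f raises a true baseline p to f + (1 − f)p.

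If thawed samples repeatedly match fresh ones, freezing is reasonable for this sensor. Look for other causes, such as sugar carryover.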